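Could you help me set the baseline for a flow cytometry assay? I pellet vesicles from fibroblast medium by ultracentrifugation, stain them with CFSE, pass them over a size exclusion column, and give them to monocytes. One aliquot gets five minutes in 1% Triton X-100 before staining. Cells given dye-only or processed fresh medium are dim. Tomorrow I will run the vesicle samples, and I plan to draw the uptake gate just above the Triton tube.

CFSE marks protein amines and the column sorts by size, so surviving vesicles and protein aggregates can both reach your monocytes. The Triton tube may therefore be nearly as bright as the untreated one, despite your dim controls. Gate on the dye-only cells instead. Then compare both eluates by particle counts, fluorescence and electron microscopy. Remaining bilayers call for piloting more detergent and longer treatment, while fluorescent particles without bilayers suggest aggregates and justify a density gradient. Evidence for this persistence is limited, so check your own material before calling it a blank.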